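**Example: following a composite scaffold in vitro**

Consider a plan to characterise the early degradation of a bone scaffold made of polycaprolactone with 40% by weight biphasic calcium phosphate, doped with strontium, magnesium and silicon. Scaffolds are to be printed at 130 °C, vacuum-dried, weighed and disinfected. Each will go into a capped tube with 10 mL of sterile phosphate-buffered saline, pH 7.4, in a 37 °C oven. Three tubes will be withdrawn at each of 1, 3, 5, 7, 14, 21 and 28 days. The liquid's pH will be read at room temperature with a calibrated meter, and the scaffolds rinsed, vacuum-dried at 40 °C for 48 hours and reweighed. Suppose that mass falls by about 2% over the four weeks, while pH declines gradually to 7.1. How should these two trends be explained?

Both trends are best explained by slight, early degradation of the scaffold and its exchange of ions with the buffer, with the polymer framework remaining largely intact.

Polycaprolactone hydrolyses over months to years, so it should lose little mass in four weeks. Much of the 2% probably comes from exposed ceramic, particularly the more soluble tricalcium phosphate phase and its dopants, along with some short polymer chains. The figure is a net loss, since some dissolved calcium can redeposit as apatite. That deposition releases protons, and limited ester hydrolysis adds carboxylic acid groups, so both can lower the pH. These two measurements alone do not apportion the contributions.

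Could the buffer have drifted this far by itself? Standard phosphate-buffered saline contains about 10 mM phosphate, so moving 10 mL from pH 7.4 to 7.1 takes roughly 10 to 15 micromoles of acid. The air in a capped tube holds well under one micromole of carbon dioxide, and an ordinary oven supplies no enriched atmosphere. Phosphate is stable at 37 °C, the solution is sterile, and every reading is taken at room temperature on a calibrated meter. Spontaneous drift should therefore amount to only a few hundredths of a unit.

The 0.3-unit decline can reasonably be attributed to the scaffold, which is degrading slowly and only mildly acidifying its surroundings during the first month.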